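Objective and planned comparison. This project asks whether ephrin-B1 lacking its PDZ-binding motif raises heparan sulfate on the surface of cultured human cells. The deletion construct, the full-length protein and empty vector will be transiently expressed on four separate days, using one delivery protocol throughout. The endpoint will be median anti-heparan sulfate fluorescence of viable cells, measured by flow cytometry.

All transfections will use Lipofectamine, and each day's run will include untreated cells. Polyethylenimine (PEI) is excluded because it lowers surface heparan sulfate staining in human HEK293T cells. A construct that only offset this loss would outscore identically transfected controls without exceeding the normal level.

We will subtract secondary-only background, divide each construct's median by that day's empty-vector median, and show untreated values alongside. Expression will be measured in separate samples. We will declare that a construct raises surface heparan sulfate only if its ratio is consistently above one in these PEI-free runs.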